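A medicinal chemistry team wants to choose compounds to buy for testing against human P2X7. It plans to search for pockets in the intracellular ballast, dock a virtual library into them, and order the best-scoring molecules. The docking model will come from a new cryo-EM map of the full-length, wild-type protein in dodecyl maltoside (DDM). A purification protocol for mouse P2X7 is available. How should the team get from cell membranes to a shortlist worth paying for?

A map of human P2X7 can be well resolved through the extracellular and transmembrane domains and still have little or no cytoplasmic density. This can occur in preparations with low cholesteryl hemisuccinate (CHS), and it sets the human receptor apart from mouse and rat.

**1. Why could copying the mouse protocol put the shortlist at risk?**

Docking depends on the positions of the side chains lining a pocket. The ballast, together with the cap and C-cys anchor, lies in the region that can fade, and a good overall resolution says little about it. Software will score compounds against a poorly supported model just as readily as against a sound one. The mouse recipe's 8 mM CHS is not certain to fail, but its success with mouse is no assurance of a usable human ballast.

**2. How should the protein be prepared?**

The key choice is to extract with 40 mM DDM and about 17 mM CHS Tris salt, which gives human maps that include the cytoplasmic domain. Why it works remains open. The mixture is approximately two parts DDM to one part CHS by weight, far richer than ordinary premixes.

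Begin by homogenizing the membranes in Tris-buffered saline containing 15% glycerol, then solubilize at those concentrations. For the affinity column, use Tris-buffered saline at pH 8.0 containing 5% glycerol, 1 mM DDM and 0.2 mM CHS. Finish with gel filtration in CHS-free buffer containing 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM.

**3. What comes between the purified sample and the order?**

Freeze grids, collect images and reconstruct the receptor. Examine the local resolution in the ballast. Should it be poor, check a gel for cleavage and use 3D classification focused on the cytoplasmic region to select complete particles for refinement. Then build the model, dock into pockets whose side chains are supported by density, and buy from that ranking.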